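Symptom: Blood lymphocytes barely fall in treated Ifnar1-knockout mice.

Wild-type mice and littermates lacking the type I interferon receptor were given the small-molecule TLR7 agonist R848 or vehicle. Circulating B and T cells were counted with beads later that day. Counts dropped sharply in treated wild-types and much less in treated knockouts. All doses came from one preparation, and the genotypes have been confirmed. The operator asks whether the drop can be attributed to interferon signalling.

The natural first move is to normalise each strain to its vehicle controls and compare the responses. Go ahead with it. Express each treated mouse's fall as 1 − (its count / the mean vehicle count for its strain), and give the difference between strains with a confidence interval. Check that the groups were bled at matching times, since blood counts vary over the day.

A weak response in an immune knockout needs more investigation when the injected substance has to bind circulating IgG before it can act. The knockout may then have a less suitable antibody pool, even with normal total IgG, and the remedy is to give both strains the same polyclonal IgG and retest. R848, however, stimulates TLR7 directly. Antibody composition does not determine its active form, so subclass assays and IgG injections would resolve nothing here.

A clear difference supports the reading that type I interferon signalling mediates much of the fall. Describe it as a loss of lymphocytes from the blood, because these counts alone cannot distinguish redistribution from cell death.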